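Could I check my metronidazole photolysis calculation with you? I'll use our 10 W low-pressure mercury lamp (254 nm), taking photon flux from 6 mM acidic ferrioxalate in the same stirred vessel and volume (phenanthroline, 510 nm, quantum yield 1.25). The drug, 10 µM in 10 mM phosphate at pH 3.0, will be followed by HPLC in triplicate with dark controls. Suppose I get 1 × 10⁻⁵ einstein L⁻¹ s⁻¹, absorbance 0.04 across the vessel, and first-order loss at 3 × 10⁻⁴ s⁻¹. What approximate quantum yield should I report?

I'd report about 3 × 10⁻³ mol per einstein, or roughly one molecule lost for every 300 photons absorbed.

We need the rate of drug loss divided by the rate of photon absorption. The initial loss is 3 × 10⁻⁴ s⁻¹ times 1 × 10⁻⁵ M, or 3 × 10⁻⁹ M s⁻¹. Phosphate is essentially transparent here, so the absorbance of 0.04 belongs to the drug and corresponds to 8.8% of the light being absorbed. That is 8.8 × 10⁻⁷ einstein L⁻¹ s⁻¹, and dividing gives 0.0034. In such an optically thin solution, absorption and loss fall together as the drug disappears, so using initial values is fine.

Any actinometer error passes straight into that number, so could the ferrioxalate be far enough off to matter? At 6 mM it captures essentially all the 254 nm light, and using the same vessel and volume takes care of the geometry. It also responds to the lamp's weak longer-wavelength lines, and its assumed yield is uncertain, but each effect is roughly ten percent or less. Even if together they overstated the flux by 20%, your result would only move from 0.0034 to about 0.004. Changing the conclusion that photolysis is inefficient would take a much larger error than this setup allows.

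Your approximate value stands. Quote it for 254 nm and pH 3.0, and state the ferrioxalate yield of 1.25 that you used.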